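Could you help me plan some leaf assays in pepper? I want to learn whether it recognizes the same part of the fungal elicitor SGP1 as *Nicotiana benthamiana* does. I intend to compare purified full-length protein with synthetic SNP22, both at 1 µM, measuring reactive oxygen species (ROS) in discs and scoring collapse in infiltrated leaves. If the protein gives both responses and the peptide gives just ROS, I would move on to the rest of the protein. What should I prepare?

Prepare to test SNP22 on a carrier before you search elsewhere. In *N. benthamiana*, the free peptide gives ROS with no obvious death, whereas its His-tagged maltose-binding protein fusion kills visibly. Your plan could therefore discard the right segment. Pepper may or may not share this behavior, so let your own leaves settle it.

Begin with the peptide at 1, 10 and 50 µM, making sure it is dissolved. Put full-length SGP1 and an inactive peptide in matching solvent on those same leaves. Death might simply need a higher effective dose than ROS, though that is a guess.

If the peptide patches survive, fuse exactly the SNP22 residues to that carrier. Infiltrate the purified fusion at 1 µM next to carrier taken through the same purification, which will expose damage from the preparation itself.

Should the free peptide kill specifically, stay with peptides. Should neither format kill, check the insert and lengthen the segment. If only the fusion kills, use fusions to map death in pepper and peptides to follow ROS.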